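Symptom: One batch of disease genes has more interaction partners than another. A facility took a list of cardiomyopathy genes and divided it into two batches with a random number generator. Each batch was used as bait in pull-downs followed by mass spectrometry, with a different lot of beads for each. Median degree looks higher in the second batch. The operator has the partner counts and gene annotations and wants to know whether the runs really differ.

Use an ordinary permutation test. Degree comparisons need function-matched controls when membership of a group is tied to what genes do, as when disease genes are compared with the rest of the genome. Functions have their own typical connectivity, which can then be mistaken for an effect of the grouping.

These batches were assigned at random from one list. Function had no influence on assignment, and the test already allows for chance imbalances, so no matching is needed.

Calculate the difference in median degree between batches. Reassign the batch labels at random 10,000 times, preserving batch sizes, and recalculate it. Count the reassignments giving an absolute difference at least as large as yours, add one, and divide by 10,001 to obtain p.

A small p points to a real difference between the runs. Inspect the bead lots, washes and instrument settings, and run a few baits with both lots before pooling the data. A large p means the gap is compatible with the luck of the split.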